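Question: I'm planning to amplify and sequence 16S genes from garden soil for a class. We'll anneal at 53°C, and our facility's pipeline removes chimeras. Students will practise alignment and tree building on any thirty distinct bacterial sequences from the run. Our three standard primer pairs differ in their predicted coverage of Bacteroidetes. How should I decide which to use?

Best answer: Chimeras would be most people's concern for trees, but your pipeline already screens them. You are also amplifying a mixed pool, which enriches whatever copies most readily. That is how a minor plant transcript can supply most of the clones with one primer and lose its majority with another. Soil phyla shift too, and one predicted to be poorly covered can even be overrepresented. Anyone reporting abundances should compare weighted and plain mismatch scores, and test both directions by qPCR.

Your reads may well be skewed, but that only misleads someone who interprets proportions or absences. You need thirty different sequences, and an overrepresented one aligns as well as any other. Use whichever standard pair suits the facility's read length, and run the ordinary protocol.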